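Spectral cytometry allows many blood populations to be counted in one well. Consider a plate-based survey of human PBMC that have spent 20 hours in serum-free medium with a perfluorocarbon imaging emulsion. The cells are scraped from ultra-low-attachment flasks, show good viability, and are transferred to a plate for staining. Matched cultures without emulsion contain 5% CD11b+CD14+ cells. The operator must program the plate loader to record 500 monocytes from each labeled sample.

Simple proportion suggests 10,000 live events, but overnight labeling can lower the measured monocyte fraction roughly tenfold, despite scraping and low-attachment plastic. Expect only 5–12% of the unlabeled frequency, and budget for the low end:

Live events = target / (unlabeled fraction × 0.05).

Each well therefore needs 500 / (0.05 × 0.05) = 200,000 live events. Viability describes only the recovered cells, so check monocyte recovery separately by comparing absolute yields from labeled and unlabeled cultures. The factor rests on limited evidence and should be confirmed in a paired pilot.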